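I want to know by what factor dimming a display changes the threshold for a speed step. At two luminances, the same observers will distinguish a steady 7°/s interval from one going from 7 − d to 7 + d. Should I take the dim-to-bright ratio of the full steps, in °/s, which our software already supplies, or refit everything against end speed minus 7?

Your software records a larger difference than observers need to use, which can make them seem less sensitive than they are. Someone judging only the final speeds works with d and is scored on 2d. Beside an ordinary speed discrimination threshold, that person would look twice as bad.

This may well describe your observers, but it distorts a comparison only when the two sides are on different scales. Both of yours come from the same stepping task. Refitting would halve the dim threshold and halve the bright one, leaving their ratio exactly where it was. Use the full steps that you already get, and report the ratio.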